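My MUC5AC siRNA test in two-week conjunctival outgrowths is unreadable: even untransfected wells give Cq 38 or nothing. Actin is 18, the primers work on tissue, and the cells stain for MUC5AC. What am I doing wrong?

Possibly nothing. Outgrowths can still stain for MUC5AC after the transcript has become undetectable, probably from stored mucin, so my bet is that there's little message left to knock down. Less likely, the staining is nonspecific, or oligo(dT) priming is missing an amplicon far upstream in this very long transcript.

Run RNA from freshly isolated donor epithelium and days 4, 7 and 14 together, using DNase, random hexamers and no-RT controls. Stain a sister well with Alcian blue/PAS, and include an isotype control for the antibody. Real staining should be granular, though positive cells may be round or elongated.

If random priming rescues the signal, keep it. If only younger cultures express MUC5AC, transfect those, ideally from forniceal explants, aiming for a Cq below 30 in controls at harvest. Much of the loss can happen in the first week, so the window may be too short. Judge knockdown by mRNA against same-day non-targeting controls, since staining and secretion can linger. Failing that, validate the siRNA in A549 cells, provided it targets human MUC5AC.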